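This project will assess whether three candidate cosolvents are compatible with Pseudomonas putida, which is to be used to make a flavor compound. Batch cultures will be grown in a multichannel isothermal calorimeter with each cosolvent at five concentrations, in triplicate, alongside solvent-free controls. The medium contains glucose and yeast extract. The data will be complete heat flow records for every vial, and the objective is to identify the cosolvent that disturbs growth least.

Heat records arise as cells turn nutrients into biomass, often through successive metabolic phases with different sensitivities. Within each phase, growth depends jointly on maximal rate and nutrient saturation. Ranking by early growth rate could therefore favor a solvent that acts late or shifts these properties in offsetting directions. Our primary endpoints will capture both properties in every phase.

**Segmentation.** Heat flow P will be plotted against cumulative heat H to eliminate lag differences. Peaks and shoulders will delimit sequential, unsummed phases on one continuous H axis. Transitions and terminal stress signals will be excluded.

**Estimation.** We will fit P = r0·H·(H0 − H)/(H0 − H + Hf), where r0 denotes nutrient-saturated rate, H0 extrapolated heat at depletion, and Hf half-saturation in joules. The leading H will include the inoculum's heat equivalent where appreciable. Residuals will be minimized over 0.5 < s < 1 and over coordinates around each peak (Hm, Pm), with:

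- H0 = Hm/s
- r0 = (Pm/Hm)·s/(2s − 1)
- Hf = Hm·(1 − s)²/[s(2s − 1)]

**Acceptance.** We will require a residual standard deviation below approximately 1.5% of peak power and a first-phase initial slope consistent with r0·H0/(H0 + Hf). Sensitivity to fitting interval and peak height will be recorded. Estimates with s near 0.5 will be flagged as unresolved, and phases peaking before H0/2 will not be modeled.

**Comparison.** Each matched phase will yield x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control, plotted in order of concentration. Relative to (0.5, 0.5), vertical descent will be read as reduced maximal rate, approach to the origin as reduced apparent affinity, horizontal displacement as compensation, and y above 0.5 as stimulation. Solvents will be ranked at their working concentrations by their most displaced phase. All coordinates will be reported, and any IC50 will specify its phase and quantity.

**Limitations.** No mechanism will be inferred from affinity. The approach has little validation, and its transfer between laboratories is untested. We will therefore examine agreement among replicates and verify in parallel vials that heat tracks biomass.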